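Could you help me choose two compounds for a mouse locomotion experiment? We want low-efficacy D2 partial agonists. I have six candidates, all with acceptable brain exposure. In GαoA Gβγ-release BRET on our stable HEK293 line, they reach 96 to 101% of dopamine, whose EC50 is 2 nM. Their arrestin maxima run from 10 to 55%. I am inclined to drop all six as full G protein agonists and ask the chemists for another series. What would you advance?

An efficiently coupled GαoA sensor saturates when only a small share of D2 receptors is active, so even very weak agonists match dopamine. Your 2 nM dopamine EC50 points to that condition. Keep the series, because it may already contain what you want.

1. Run aripiprazole in the same cells. Labs differ in how much amplification they see, so check whether this known partial agonist also reaches the top. If so, your GαoA maxima cannot guide selection.
2. Retest all six with Gαi1, confirming that aripiprazole is partial there. Repeat arrestin recruitment at the same read time, with GRK2 held constant.
3. Advance the two with the lowest clearly measurable maxima in these less amplified assays. Those near the bottom of your arrestin range are the provisional favourites.
4. Before attributing any mouse behaviour to G protein bias, fit the operational model to obtain log(τ/KA), where τ is efficacy and KA is the functional dissociation constant. Subtract dopamine's value within each pathway, and require a significant difference between pathways. Your present maxima could all come from unbiased agonists.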